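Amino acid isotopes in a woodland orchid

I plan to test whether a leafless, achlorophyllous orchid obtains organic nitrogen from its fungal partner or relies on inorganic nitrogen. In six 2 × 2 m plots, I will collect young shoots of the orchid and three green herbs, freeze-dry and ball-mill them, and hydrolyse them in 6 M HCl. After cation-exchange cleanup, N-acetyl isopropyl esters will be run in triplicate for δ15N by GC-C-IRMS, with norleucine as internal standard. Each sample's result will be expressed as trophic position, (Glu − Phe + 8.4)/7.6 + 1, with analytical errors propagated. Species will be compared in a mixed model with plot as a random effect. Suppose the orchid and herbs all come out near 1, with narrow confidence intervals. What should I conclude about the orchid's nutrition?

A trophic position near 1 means that glutamate is about 8.4‰ lighter than phenylalanine, the spacing typical of amino acids made and processed by vascular plants. Fungi generally show a higher, more consumer-like value. An orchid incorporating fungal amino acids unchanged should inherit that value, so resemblance to the herbs might seem to indicate inorganic nutrition.

Laboratory handling is unlikely to explain the resemblance. Acid hydrolysis converts glutamine to glutamate, but this pooling is normal for the method. Cleanup and derivatisation can fractionate nitrogen when recovery is poor, yet the derivative adds no nitrogen, and herbs near 1 suggest that both the procedure and the assumed plant offset are reasonable. Differences in soil baseline largely cancel within each sample.

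The larger difficulty lies between fungus and shoot. Nitrogen may cross living hyphal membranes or be released from digested coils, as glutamine, arginine, peptides or ammonium. The orchid can break down the organic compounds, reassimilate their nitrogen through glutamine and glutamate, and export a few carriers to the shoot. Phenylalanine and glutamate made there then draw on a common pool and can acquire the ordinary plant spacing. Intact fungal material, meanwhile, remains in the unsampled underground organs.

An orchid supplied entirely with organic nitrogen could therefore score 1, as could one supplied with ammonium by its fungus or by the soil. Subtracting phenylalanine from glutamate also removes any enrichment that both inherited from a fungal source. Narrow confidence intervals cannot separate routes that predict the same number. Moreover, an achlorophyllous plant must import fungal carbon, some of which plausibly arrives with nitrogen attached.

The defensible conclusion is that the shoot's amino acids have a plant-like pattern, consistent with synthesis or extensive reworking by the orchid, while the form of nitrogen acquired remains unresolved. It is highly likely that this index alone cannot distinguish the alternatives, and claiming reliance on inorganic nitrogen would risk mistaking the orchid's own metabolism for its diet.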